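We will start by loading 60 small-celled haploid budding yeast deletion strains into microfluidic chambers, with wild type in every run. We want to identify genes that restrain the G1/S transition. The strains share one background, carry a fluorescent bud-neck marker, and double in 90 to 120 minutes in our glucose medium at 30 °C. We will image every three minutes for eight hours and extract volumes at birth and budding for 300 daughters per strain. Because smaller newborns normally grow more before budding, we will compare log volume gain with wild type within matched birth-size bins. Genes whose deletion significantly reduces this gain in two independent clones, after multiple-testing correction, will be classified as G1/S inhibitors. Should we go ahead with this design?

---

Your mutants are born smaller than wild type, and small daughters normally grow more before budding, which could hide a weakened brake on G1/S. Matching birth sizes deals with that wherever the distributions overlap. Daughter sizes vary widely, and wild type accumulates across every run, so you should have enough shared bins. Those bins also help with measurement error, since similarly sized cells should have similar segmentation biases. Stray mutations are another possible source of hits, but a common background and two independent clones make them unlikely.

Cells matched for birth size can still grow at different rates, though. For roughly exponential growth, log volume gain equals the specific growth rate multiplied by the time from birth to budding. Suppose two equally sized daughters both bud after 45 minutes. One that doubles its volume in 90 minutes gains 0.35 natural log units, while one that takes 120 minutes gains 0.26. That is a 25 percent reduction with no advance in budding. With 300 daughters it could easily be significant, and the second clone would reproduce it.

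Would size control cancel this by making the slower cell wait? It would if budding required a fixed volume, but yeast size control is imperfect. The interval from Start to budding behaves largely as a timer, and slow growth tends to lower the size at Start itself. A deletion that merely impairs biosynthesis could therefore pass your test while its G1 is unchanged or even longer. Choosing small strains makes it more likely that you have such deletions.

I am fairly confident that this risks mislabeling slow growers as inhibitors, so keep the imaging but change the classification rule before you start. Extract each daughter's G1 growth rate and time to budding from the same movies. Call a gene a candidate G1/S inhibitor only if its deletion also shortens that time at matched birth size, and treat reduced gain explained by slower growth alone as unresolved.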